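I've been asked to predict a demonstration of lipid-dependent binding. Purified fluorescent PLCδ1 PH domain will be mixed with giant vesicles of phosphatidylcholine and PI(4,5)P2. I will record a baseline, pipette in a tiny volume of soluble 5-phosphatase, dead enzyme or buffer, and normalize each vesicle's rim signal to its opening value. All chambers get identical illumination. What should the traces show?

Bleaching is the obvious worry, but equal illumination means it cannot explain a difference between chambers.

I pause longer over calling the opening value 100%. If the apparatus has already done some of the treatment's work, that step hides it. In cells, the Lyn11-FRB anchor used to recruit a phosphatase can reduce a protein's membrane localization beforehand, in active and dead groups alike, potentially leaving little to release.

For that to happen, though, some depletion machinery must be present during the baseline. Mine contains only probe and vesicles. There is no anchor, and the enzyme arrives afterwards, so 100% really is undisturbed binding.

I expect active enzyme to send the rim signal towards background as PI(4,5)P2 becomes PI4P, while the controls should stay roughly level. I'll normalize and compare them as planned.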